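In scanning electrochemical cell microscopy of exfoliated monolayer hexagonal boron nitride (hBN) over Nafion-backed holes in silicon nitride, some wrinkles carry proton current out over the otherwise blocking substrate. They can reach into the map of a neighbouring hole. Treating all supported crystal as a blank then inflates your background, and blaming every supported hotspot on damage could cost you a sound device.

A likely explanation is that protons cross the crystal and follow a water-filled cavity beneath the wrinkle to the hole. They could instead enter through small cracks or travel along a wet outer surface, so this current does not by itself measure permeation through intact crystal under the probe.

Over the holes, expect hotspots at wrinkles and rims in both graphene and monolayer hBN. In monolayer hBN, wrinkles give about five times the current of featureless areas, which also conduct. Strain and curvature probably ease the crossing. Uneven probe wetting does not cause the contrast, and cracks and pinholes do not explain these hotspots in exfoliated graphene. Still reject graphene devices that show a strong Raman D peak or leak helium.

Flat crystal on intact silicon nitride remains a valid blank. Four-layer hBN gives no detectable current even over holes, so it serves as a negative control. Confirm that bare Nafion gives far larger currents than covered Nafion, and average only settled current, for example the last 100 ms of a 500 ms dwell.

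Conduction along supported wrinkles is established only for exfoliated monolayer hBN on silicon nitride with hydrated Nafion backing. With other crystals, substrates or backings, keep wrinkles out of the blank anyway, since doing so costs little.

Look for supported pixels above the noise in your current map. One way to trace them is to overlay an atomic force microscopy image taken after Nafion coating, wide enough to include neighbouring holes. Investigate leakage or damage where activity over the substrate has no wrinkle connecting it to a hole. Where it does follow such a wrinkle, report it separately without assigning a mechanism. Trace the wrinkles before choosing your blank, and take that blank only from flat supported areas away from wrinkles and rims.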